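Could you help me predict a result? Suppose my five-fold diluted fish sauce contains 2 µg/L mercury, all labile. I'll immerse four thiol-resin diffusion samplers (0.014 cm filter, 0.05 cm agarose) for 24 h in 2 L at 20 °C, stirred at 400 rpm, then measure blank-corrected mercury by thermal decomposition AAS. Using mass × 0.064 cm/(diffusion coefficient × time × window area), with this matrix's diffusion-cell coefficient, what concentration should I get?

The calculation assumes a steady bulk concentration, a resin that acts as a complete sink, and a diffusion path of 0.064 cm. Taking a rough diffusion coefficient of 5 × 10⁻⁶ cm²/s and a typical 3.14 cm² window, each sampler clears about 21 mL in 24 hours and collects about 42 ng of mercury. That is easily measured by thermal decomposition AAS and far below the microgram-scale or greater capacity of a thiol resin. The gradient develops within roughly ten minutes, so the initial lag is negligible.

Depletion of the bath is the first possible bias. Four samplers remove about 170 ng of the 4,000 ng present. The concentration therefore falls about 4% by the end, and its time average falls only about 2%.

The unstirred layer at each window deserves more attention. To halve uptake, it would have to be as thick as the gel and filter together. In a watery, five-fold diluted sauce stirred at 400 rpm, roughly 0.01 to 0.02 cm is more likely. Alone, this would lower uptake by about 15 to 25%. However, mercury also diffuses sideways in the gel beyond the window's edge, making the effective collecting area roughly 10 to 20% larger than the geometric area in standard holders. Because the equation omits both effects, they largely cancel, leaving a bias of around 10% or less. Slower diffusion caused by salt and organic ligands is already covered by the coefficient measured in this matrix.

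The calculated concentration should be close to 2 µg/L, with roughly 1.7 to 2.1 µg/L a reasonable range and a slight shortfall more likely than an excess. This refers to the diluted sauce and corresponds to about 10 µg/L in the original.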